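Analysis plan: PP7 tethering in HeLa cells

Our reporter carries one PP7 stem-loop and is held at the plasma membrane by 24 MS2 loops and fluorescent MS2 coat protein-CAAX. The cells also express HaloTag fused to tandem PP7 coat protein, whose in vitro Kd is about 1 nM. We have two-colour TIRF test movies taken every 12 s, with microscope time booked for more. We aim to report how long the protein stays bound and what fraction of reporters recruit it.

Reacquire the dwell data at 0.3 s per frame or faster. Despite its affinity, this protein typically leaves within about 3 to 4 s, and the loop refills. Our 12 s movies would miss most visits, and joining their detections would merge different molecules.

For kinetics, we will use about 1 nM far-red Halo ligand and 100 ms exposures. Traces will be segmented into on and off states with minimal gap bridging, and on-times fitted with an exponential that allows for the detection limit and truncated tracks. Because HeLa cells may differ, a pilot will confirm that the interval is at most a tenth of the mean dwell.

Disappearance will count as dissociation if the RNA remains visible, dwell barely changes with laser power, and a roughly tenfold weaker loop shortens visits.

Recruitment gets separate movies, using 100 nM ligand and frames every 2 s for 5 min. One colocalisation of at least 8 s makes an mRNA positive. We will report fractions for cells with more than 15 mRNAs, alongside a loopless control. This cutoff will never be applied to dwell data.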